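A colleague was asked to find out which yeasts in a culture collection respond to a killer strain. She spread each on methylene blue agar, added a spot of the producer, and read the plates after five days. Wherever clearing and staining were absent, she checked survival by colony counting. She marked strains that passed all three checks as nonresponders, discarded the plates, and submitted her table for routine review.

The work supports conclusions about killing and inhibition, but the nonresponder label goes too far. Her checks would all be negative for a yeast that survives and slowly builds a white, raised halo enriched in elongated cells. Those entries should read "no killing detected; morphology not assessed." Because her question concerns any response, they need repeating.

First, she needs a toxin-free spot on every lawn. If the toxin is satellite-encoded, she can grow the producer on rich medium containing about 5 µM cycloheximide, then verify that the satellite double-stranded RNA is gone and a sensitive lawn is no longer killed. This will not work for a chromosomal gene.

The most important change is to keep observing after the day-five score. White or raised rings deserve their own entry at every reading, as they are easily mistaken for heavy growth. Their timing is poorly known, so a pair known to form halos should determine when she stops. An untested fallback is to look every other day for two weeks.

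She should then suspend three lawn samples in buffered saline, taken from the ring, from beside the control and from far away. Where no ring appears, lawn next to the producer takes its place. With a counting chamber and an unchanging shape criterion, she should calculate the ratio of elongated to normal cells.

Survival needs its own measurement, because a halo may come with or without death. She should dilute to 1,000 cells/mL, spread 100 µL, and count after three days. Halo colonies divided by distant-lawn colonies gives relative viability. Comparisons need about ten independent replicates, with Welch's t-test where variances differ.

The revised table should separate inhibition, death and morphology, with "no response detected" requiring that all stay absent through extended incubation with working controls. Since temperature, carbon source and nitrogen starvation can elongate cells too, a halo counts as toxin-related only when the matched control lacks one. Curing does not prove that the toxin acts alone, and too few yeasts have been examined to predict whether any entries will change.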